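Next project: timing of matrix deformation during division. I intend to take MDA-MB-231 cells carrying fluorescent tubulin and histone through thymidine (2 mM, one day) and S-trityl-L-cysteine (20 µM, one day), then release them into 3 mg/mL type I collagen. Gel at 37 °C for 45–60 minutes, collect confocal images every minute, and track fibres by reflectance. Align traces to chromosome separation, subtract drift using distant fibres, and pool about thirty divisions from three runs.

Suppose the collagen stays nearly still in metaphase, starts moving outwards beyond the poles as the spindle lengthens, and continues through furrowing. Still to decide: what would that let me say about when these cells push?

If this gave you a wrong answer despite clean drift correction and consistent runs, I would look first at the arrest, since every cell shares it. A day in S-trityl-L-cysteine can cause cohesion fatigue, lagging chromosomes or slippage. However, Eg5 inhibition reverses on washout, and a cell that builds a bipolar spindle and segregates normally has recovered the machinery you are timing. Lingering effects could alter speed or amplitude, but they would have to erase a metaphase push or create an anaphase one to change your reading. That is unlikely, and your two labels let you exclude abnormal divisions.

The other possibility is that outward movement reflects a cell letting go of fibres it had been pulling. That needs substantial prior tension, whereas your cells enter the collagen already rounded and mitotic, with little opportunity to contract it.

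You could therefore say that these cells begin detectably pushing along the division axis during anaphase spindle elongation and continue through cytokinesis, with onset resolved to about a minute or two. Still collagen in metaphase means no detectable new deformation, although a steady load could be present. Timing alone won't divide the force between spindle elongation and furrow-driven lengthening, because they overlap.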